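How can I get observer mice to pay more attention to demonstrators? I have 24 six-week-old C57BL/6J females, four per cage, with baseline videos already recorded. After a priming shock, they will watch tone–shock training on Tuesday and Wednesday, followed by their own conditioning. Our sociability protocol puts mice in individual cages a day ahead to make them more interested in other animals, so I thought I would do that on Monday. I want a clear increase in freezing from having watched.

Skip Monday's separation. Although a day alone is a common way to raise social motivation, C57BL/6J observers treated that way tend to freeze less, especially once they receive pairings themselves. Watching can roughly double freezing at that stage, and you could lose part of that gain.

Make sure each foursome has been together for two to four weeks, housed away from the demonstrators. On Monday, transfer all four to one fresh cage. On Tuesday, take each female out only for priming and observation, and send her back to the same companions for the night. Park waiting mice outside the room, since they can learn from distress calls alone. After Wednesday's observation, about 15 minutes alone in a clean cage is fine before the five tone-only trials and five pairings.

Look for your increase on trials 7–10, against equally housed and primed mice whose demonstrators received no shocks.

This advice rests on limited evidence from young mice in mixed-sex cages. You can verify it in your females by running both observers and controls under each housing condition.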